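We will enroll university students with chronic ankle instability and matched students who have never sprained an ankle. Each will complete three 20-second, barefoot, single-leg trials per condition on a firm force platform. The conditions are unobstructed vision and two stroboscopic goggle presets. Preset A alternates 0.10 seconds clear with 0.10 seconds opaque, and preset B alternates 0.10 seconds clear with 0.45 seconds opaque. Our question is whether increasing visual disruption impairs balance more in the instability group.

**Exposure.** Preset will be an unordered factor. Occlusion equals opaque / (clear + opaque), giving 50% for A and 82% for B. Flicker rate equals 1 / (clear + opaque), giving 5 Hz and 1.8 Hz. B thus withholds more vision, whereas A interrupts it more often. Coding them as low and high doses would impose a ranking that the timings cannot justify.

**Predictions.** Controls should reach around one and a half times their baseline velocity under both presets. In the instability group, the increase under B should be equal to or smaller than that under A, with the wider gap between groups under A. The plateau is reasonably supported, but the reversal is provisional and may reflect practice.

**Procedure.** Half of each group will be randomly assigned to receive A first, and half to receive B first. A preliminary session with separate volunteers will compare several presets with open and closed eyes. If graded difficulty proves necessary, we will pilot steady dimming or timings that alter occlusion at one frequency.

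**Outcome.** Mediolateral center-of-pressure velocity is prespecified, since sway area and anteroposterior velocity may be less sensitive to this interaction. After averaging each participant's trials, we will compute percent change as 100 × (preset − unobstructed) / unobstructed.

**Model.** A mixed model will include group, preset and their interaction, with a random intercept for participant. The interaction will be tested two-sided before presets are combined, because averaging could conceal a deficit confined to A. Group contrasts will be given for each preset with confidence intervals.

**Checks.** Within each group, we will plot raw velocities, compare the two sequences and tabulate failed attempts, since retakes give less stable participants additional rehearsal and tire them. Neither preset will be labeled more difficult unless these data agree. Any difference will be attributed to the preset as a whole, because this design cannot separate occlusion from frequency.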